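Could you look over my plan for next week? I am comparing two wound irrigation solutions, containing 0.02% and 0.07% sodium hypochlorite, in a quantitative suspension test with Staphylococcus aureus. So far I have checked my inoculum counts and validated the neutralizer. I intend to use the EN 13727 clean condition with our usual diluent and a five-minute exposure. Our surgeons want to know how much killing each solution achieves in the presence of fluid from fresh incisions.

A result from that plan could overstate killing by several log10 and make an inactive rinse look effective. Wound fluid contains protein fragments, which probably consume chlorine more readily than intact albumin does. Switching to albumin plus erythrocytes can understate killing instead, even when total protein resembles that of exudate.

I would change the medium that carries your bacteria. Suspend them in sterile broth containing 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride at pH 7.2. Mix 1 mL with 1 mL of 3 g/L bovine serum albumin, wait two minutes, and add 8 mL of rinse. The tube now holds 2 g/L peptone and 0.3 g/L albumin. Neutralize and plate at 1, 5 and 15 minutes so that you catch delayed killing. Run the standard clean and dirty conditions alongside.

Tell the surgeons that this approximates acute exudate diluted tenfold, and that the supporting evidence is limited. If they can supply fluid, check it by replacing the albumin with pooled, centrifuged, sterile-filtered exudate, using bacteria in ordinary diluent.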